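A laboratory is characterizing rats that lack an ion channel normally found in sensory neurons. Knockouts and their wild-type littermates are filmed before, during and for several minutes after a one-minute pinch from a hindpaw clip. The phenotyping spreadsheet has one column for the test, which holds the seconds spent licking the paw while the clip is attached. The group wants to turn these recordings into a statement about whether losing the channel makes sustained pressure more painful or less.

A quick reading would call any rat that licks less insensitive, and could thereby mislabel the most sensitive animals. The reason follows from how the minute is spent.

Let T be observed time, L licking time, S shaking time, and B their overlap. Time spent on either response is R = L + S − B, so L = R − (S − B).

Licking therefore tracks responding only while shaking takes a steady share. If stronger pain increases shaking without licking by more than it increases R, then L falls. Relief also lowers L, so L cannot identify the direction.

It follows that S must be measured. Time every episode of both behaviors and report seconds and bouts. R/T offers an unvalidated summary, but it hides switching unless shown with S and L.

Removing the clip should free time for licking, so score another five minutes, checking that wild types settle sooner. Increased shaking with prolonged later licking indicates sensitization. Reduced pain requires lower responding, no substitute behavior, and intact movement.

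This competition model rests on limited mouse observations, so examine it by plotting S against L for each rat.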